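A cancer bioinformatician might reasonably expect a large reference set to give dependable tumour classifications. But in PAM50 breast cancer subtyping, drawing another reference shifts the baseline slightly and flips tumours that are nearly tied between subtypes. Starting again from different references reveals which calls are fragile.

Evolutionary dating has a similar weakness. With one distant fossil for calibration, a lineage's age can move far outside its error bars when the sequences are reprocessed, because every resampled dataset inherited the original processing. Both results look secure until someone changes the starting point.

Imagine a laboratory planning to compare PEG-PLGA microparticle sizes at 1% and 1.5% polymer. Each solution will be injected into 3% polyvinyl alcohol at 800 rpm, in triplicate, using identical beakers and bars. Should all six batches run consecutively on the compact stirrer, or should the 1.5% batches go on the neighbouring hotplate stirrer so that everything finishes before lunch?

The quicker schedule ties each recipe to its own machine, and whatever replicates have in common is missing from their error bars. Like the tumour reference or the sequence processing, the stirrer sits beneath every repeat. Its contribution would be credited to the polymer, exaggerating or masking the real effect.

On limited evidence, two models showing the same rpm can produce diameters differing by roughly a third, probably because the dial doesn't measure delivered agitation. Although diameter varies roughly inversely with speed, arguing that the motors couldn't be that far apart doesn't clear them, and neither do close triplicates. Take the consecutive schedule, with the same vessel, bar and needle throughout. Should a second stirrer become essential, make both recipes on both and include stirrer in the analysis.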